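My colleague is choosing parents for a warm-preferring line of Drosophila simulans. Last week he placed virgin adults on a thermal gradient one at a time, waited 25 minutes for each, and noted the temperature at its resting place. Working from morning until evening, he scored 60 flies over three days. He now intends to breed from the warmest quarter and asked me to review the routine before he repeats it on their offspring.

Waiting 25 minutes follows group-assay custom, but it spreads individuals across the day. Flies tend to choose warmer spots later, so he may partly be selecting for testing hour.

A lone fly settles in roughly three minutes, and one reading then serves about as well. He should rescore that way within a fixed two-hour afternoon slot, fitting 24–30 flies daily.

That timing has limited support and may differ between species. He should first compare 3, 10 and 20 minutes in his stock, extending it only if drift would affect his selection.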